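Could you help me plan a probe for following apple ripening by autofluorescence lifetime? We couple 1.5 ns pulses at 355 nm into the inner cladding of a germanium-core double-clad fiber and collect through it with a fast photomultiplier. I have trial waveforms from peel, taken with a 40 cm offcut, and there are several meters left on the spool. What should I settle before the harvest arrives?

Replace the offcut with at least 1.6 m of fiber. The fiber emits in the same bands as your peel, which defeats filtering, and keeping it short might seem sensible. But its fluorescence arises mostly at the launch end. Extra length adds little background while delaying the peel signal by about 10 ns per meter. At 40 cm, the two are only 4 ns apart and overlap.

With the longer probe, compare water with an apple. Look for a shared early burst and an apple-only pulse about 16 ns later. Keep the data from the dip between them through five to seven lifetimes, and remove the constant baseline. The mean lifetime is the centroid of that signal, ΣtI(t)/ΣI(t), minus an instrument delay calibrated in each channel with a known dye.

This has had little testing across fibers, so check for a flat water trace in your window, an unsaturated burst, a lifetime independent of tip distance, and the right answer for a second dye. Keep fluorescent adhesives away from the tip.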